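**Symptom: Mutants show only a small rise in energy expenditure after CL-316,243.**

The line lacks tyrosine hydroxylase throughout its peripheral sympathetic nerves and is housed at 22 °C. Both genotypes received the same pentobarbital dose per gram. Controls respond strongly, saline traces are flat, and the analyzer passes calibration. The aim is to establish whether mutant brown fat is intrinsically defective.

**Likely causes:** Anesthesia can greatly exaggerate a deficit in these mice, probably because they cannot maintain cardiopulmonary support. Matched doses do not prevent this. Also, controls recruit brown fat at 22 °C, so part of the gap is probably real.

**Fix:** Repeat the assay awake. To exclude recruitment, use mice reared at 30 °C from birth. After 90 minutes alone in a 33 °C metabolic cage, each mouse receives saline to reveal its handling response. Allow a uniform settling period, inject CL (1 mg/kg subcutaneously), and record for three hours. Average about 40–180 minutes, avoiding injection spikes, and subtract the settled baseline. Compare genotypes within sex, adjusting for body mass and checking activity.

**Confirm:** Support for the anesthetic effect is narrow, so test the fat directly. Record oxygen use in fresh collagenase digests, adding CL (1.25 µM), oligomycin (1 µM) and FCCP (10 µM) in turn. Report basal and basal-normalized rates, with depot mass, UCP1 and respiratory chain proteins. If all are normal, look outside brown fat.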